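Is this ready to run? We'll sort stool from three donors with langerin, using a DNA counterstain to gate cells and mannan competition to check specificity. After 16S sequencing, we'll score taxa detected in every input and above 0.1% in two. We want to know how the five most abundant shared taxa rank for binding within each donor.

**Best answer:** Most people would ask about sorting food debris, but your DNA gate addresses that.

Your abundance requirement does discard candidates unseen, which causes trouble when the answer includes cases too scarce or odd to qualify. In a search for new binders, it can lose organisms that appear only in positive fractions. Even apparent skin contaminants among them can bind specifically, so such a search should leave them unscored and test them in culture.

You, however, are ordering five abundant taxa. Hidden binders may well reach your positive tube, but they dilute all five by the same factor and cannot change their order within a donor. Culturing them would add nothing to this comparison.

Run it as written. Calculate f × p / u, where f is the lectin-positive proportion of events, p is the taxon's share of the positive fraction and u is its share of the input, and rank the five for each donor.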